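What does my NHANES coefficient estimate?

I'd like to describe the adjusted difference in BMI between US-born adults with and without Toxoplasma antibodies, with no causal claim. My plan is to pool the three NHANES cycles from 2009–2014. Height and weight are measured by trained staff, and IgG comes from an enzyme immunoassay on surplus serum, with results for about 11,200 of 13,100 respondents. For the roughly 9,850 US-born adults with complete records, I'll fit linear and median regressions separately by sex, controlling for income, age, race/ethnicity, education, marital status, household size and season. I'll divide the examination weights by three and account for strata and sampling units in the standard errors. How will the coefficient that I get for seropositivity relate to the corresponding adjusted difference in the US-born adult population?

NHANES examination weights account for unequal selection and nonresponse, making examined participants representative of the civilian, noninstitutionalised population. Dividing by three averages over your three cycles, and treating US-born adults as a subpopulation of the full design gives appropriate standard errors.

Those weights do not cover missing surplus serum, so could that loss distort the coefficient? About 85% have results, and availability mostly reflects blood collection and the volume other assays used. Missing people being heavier, or more often seropositive, would not by itself do much harm. Their adjusted BMI difference by antibody status would have to differ. Even a discrepancy of a full BMI unit would shift the overall estimate by only roughly 0.15 kg/m², and nothing here suggests one.

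Your coefficient should therefore estimate the corresponding 2009–2014 population difference well, within sampling error. For each sex, the linear model gives the adjusted difference in mean BMI between seropositive and seronegative US-born adults, and median regression gives the adjusted difference in median BMI, both in kg/m².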